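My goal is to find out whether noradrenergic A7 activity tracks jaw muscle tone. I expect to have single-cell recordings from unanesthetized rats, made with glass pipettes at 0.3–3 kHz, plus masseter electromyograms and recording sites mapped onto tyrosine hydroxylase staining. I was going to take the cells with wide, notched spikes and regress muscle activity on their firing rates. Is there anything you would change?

Change the selection. Most putative noradrenergic cells in rat A7 are unnotched, and their widths overlap those of other neurons. On each averaged spike, divide the time from onset to trough by the time from onset to the post-peak baseline crossing. Flag values over about 1.7. That figure is provisional, so confirm a gap in your histogram before viewing the muscle data, and fall back on histology and firing if none appears. Since other neurons sometimes qualify, run your regression on flagged cells lying among stained neurons, taking slow, even firing as support.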